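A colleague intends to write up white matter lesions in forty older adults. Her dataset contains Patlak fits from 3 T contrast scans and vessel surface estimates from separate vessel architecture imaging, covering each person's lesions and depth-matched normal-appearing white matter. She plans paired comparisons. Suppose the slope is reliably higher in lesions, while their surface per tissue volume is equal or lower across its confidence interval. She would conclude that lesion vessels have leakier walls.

Her conclusion would be sound.

The usual objection to reading a slope this way is that, when leakage is slow compared with flow, it approximates permeability multiplied by vessel surface per tissue volume. A region can therefore leak more just by having more wall. With contrast scans alone, adjusting for plasma volume does not resolve the matter, since the amount of plasma behind a given area of wall depends on vessel width.

She, however, has surface estimated independently, in the same people and the same regions. If more agent crosses no more wall, each unit of wall must be letting more through. Her reference tissue also lies at the lesions' depth, so she has already allowed for proximity to the ventricles.

She can carry on with the ordinary analysis:

1. Average the slope and the surface estimate within each participant's lesion and reference masks.
2. Subtract the reference value from the lesion value for each measure, keeping the comparison within the person.
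3. Report the two mean differences with their confidence intervals, side by side, because the argument rests on the pair.
4. Include regional plasma volume in the descriptive table and note which way it goes. Its direction in lesions is not consistent across labs, so she should read it from her own fits.
5. State the inference explicitly: leakage per tissue volume is higher, surface is no greater, and permeability is therefore higher.

There is no reason to make her claim conditional on surviving a plasma volume covariate. If her lesions contain fewer, wider vessels, that adjustment could assign part of a true permeability increase to plasma volume. Her surface imaging already addresses the question that the covariate cannot answer.

Given those readings, she should keep her paired comparisons and say that the lesion vessels have leakier walls.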